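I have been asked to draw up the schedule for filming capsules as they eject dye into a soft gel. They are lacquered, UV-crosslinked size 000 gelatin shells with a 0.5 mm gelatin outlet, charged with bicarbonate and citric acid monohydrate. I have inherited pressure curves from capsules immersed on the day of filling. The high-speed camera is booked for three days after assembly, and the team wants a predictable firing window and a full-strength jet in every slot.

My schedule depends on how these behave after storage, which the fresh curves cannot tell me. My first impulse is to dry the powder. But little water gets through lacquer, so the monohydrate's water helps run the reaction. Without it, pressure climbs slowly while the wet outlet apparently weakens. I could lose over half the pressure and spend the booking filming feeble jets.

If only strength mattered, I would keep the monohydrate and dry the air. Those capsules fire later after storage, though, and I need steady timing too. So I must dry the acid and shield the outlet while gas accumulates.

First, I will vacuum-dry the acid at 55 °C for three nights.

Second, I will swap the lacquer beside the powder for a more water-permeable polyurethane. I should expect no pressure gain from that alone.

Third, I will mix bicarbonate and acid at 1.2 to 1 by mass, load about 420 mg, and close the seam with UV-curing glue, all at 15–19% relative humidity.

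Fourth comes the step that recovers the pressure. The body and outlet get three dips in 7% enteric polymer in ethanol, using a grade that dissolves above pH 5.5.

Fifth, I will heat-seal them in foil in the same air and leave them at room temperature. Desiccant or a refrigerator would make the shells brittle.

Sixth, each capsule gets 30 minutes in simulated gastric fluid before moving to intestinal fluid for filming. I must stagger the starts, because an hour in acid can rupture shells.

This recipe has only modest bench support. Before fixing the slots, I will trace at least five fresh and five stored capsules, logging assembly humidity, lag, slope and failure site. Clumps and wall holes would suggest early reaction, while a long lag with sound walls would suggest too little water. If the stored capsules reach the pressure the jet requires, their firing times will set my schedule.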